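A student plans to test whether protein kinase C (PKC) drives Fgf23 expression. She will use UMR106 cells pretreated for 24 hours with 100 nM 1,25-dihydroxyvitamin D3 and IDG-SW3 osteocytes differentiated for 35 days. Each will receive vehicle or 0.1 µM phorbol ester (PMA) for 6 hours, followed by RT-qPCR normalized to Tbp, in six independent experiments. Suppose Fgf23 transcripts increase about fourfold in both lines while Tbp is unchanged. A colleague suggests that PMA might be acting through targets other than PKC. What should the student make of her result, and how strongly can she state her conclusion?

PMA enters membranes and binds C1 domains, mimicking diacylglycerol. Conventional and novel PKCs carry these domains, but so do RasGRPs, chimaerins and Munc13 proteins, so the colleague's suggestion has a real basis. To overturn the interpretation, however, those proteins would have to produce most of the induction without PKC. RasGRP signalling to ERK is the most credible route, but RasGRPs are most prominent in blood cells and neurons and are often assisted by PKC phosphorylation. Bone cells express PMA-responsive PKCs, and 0.1 µM is a standard activating concentration. A mainly PKC-independent response in both lines is therefore unlikely.

Prolonged PMA exposure also sends activated PKC for degradation, raising the possibility that the response reflects its loss. Some isoforms may decline by six hours, but strong activation comes first and extensive depletion usually takes overnight treatment, so activation remains the better explanation.

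The transcript itself can be made, degraded or lost during extraction and reverse transcription. Recovery from mineralized IDG-SW3 cultures may be incomplete, but such losses should affect Fgf23 and Tbp similarly in both arms. Stable Tbp argues against a normalization artefact, and the vitamin D pretreatment is shared by vehicle and PMA cultures. The fourfold rise therefore represents more Fgf23 mRNA, whether through faster synthesis or slower decay. It does not establish how much protein is translated, cleaved or secreted intact.

The student should accept the result as good support for her hypothesis and write that “PMA, a PKC activator, increased Fgf23 mRNA about fourfold in two bone cell models, consistent with stimulation by PKC.” To state that the effect is mediated by PKC, she should show that a catalytic-site inhibitor such as sotrastaurin or Gö6983 blocks it, as it probably will. Calphostin C would be less decisive because it targets C1 domains too. Whether PKC drives basal or physiological expression remains a separate question.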